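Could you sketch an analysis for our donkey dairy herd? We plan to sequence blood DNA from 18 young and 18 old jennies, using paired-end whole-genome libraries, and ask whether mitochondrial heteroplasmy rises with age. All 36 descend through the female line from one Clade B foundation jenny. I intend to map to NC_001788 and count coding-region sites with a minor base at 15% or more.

Your reference suits this herd. Mixed-site counts in donkeys become inflated when animals from one deep mitochondrial clade are mapped to a sequence from the other, which creates false differences in panels containing both. Your jennies all inherit their mitochondria from one Clade B female, and NC_001788 is itself Clade B. Young and old alike are already matched to it.

Align the reads with BWA-MEM, remove duplicates and reads that failed quality checks, and keep primary alignments that are properly paired and have mapping quality above 30. Tally bases in ANGSD, requiring base quality of at least 20 and depth of at least 5. For each jenny, record how many coding-region positions have a minor-base frequency of 0.15 or higher.

Treat the animal as the unit of comparison. Run all 36 against NC_001788 in a single pass, as you proposed, and compare the counts of the two age groups.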